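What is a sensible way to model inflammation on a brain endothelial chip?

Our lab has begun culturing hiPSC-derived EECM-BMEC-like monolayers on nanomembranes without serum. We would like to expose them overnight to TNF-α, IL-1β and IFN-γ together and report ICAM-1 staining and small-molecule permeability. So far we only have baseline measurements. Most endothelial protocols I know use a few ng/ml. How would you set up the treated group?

A permeability reading adds together dye that slips between cells and dye that pours through places where cells are missing. An ICAM-1 image, meanwhile, shows only the cells that stayed attached. Both can look like inflammation when the layer is falling apart. In your system, cells can be lost at just 50 to 100 pg/ml of each cytokine, so a few ng/ml risks exactly that.

Begin with a ladder of 0, 1, 10, 25, 50 and 100 pg/ml each, applied apically for 16 to 20 hours in your working medium. Hold the side constant, as it affects leukocyte responses.

Next, establish coverage. Survey the full living membrane under phase contrast before any assay, and record gaps as narrower or wider than a cell. That record separates real holes from staining artifacts.

Follow with an hour of lucifer yellow passage to catch invisible leaks. System permeability is Ps = Ct·V/(Ci·t·A), meaning collected concentration times collected volume over input concentration, time and area. Remove the membrane's contribution with 1/Pe = 1/Ps − 1/Pm, taking Pm from coated, cell-free devices.

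Grade chips individually. On a scale of 10⁻³ cm/min, untreated layers should read about 0.4. If yours do, treat Pe up to 0.6 as tight, between 0.6 and 1.5 as leaky, and above 1.5 as disrupted. Include ruined chips in the tally so that injury stays visible.

Then divide ICAM-1 intensity by that of same-day controls, with nuclear counts beside it.

Finally, match the dose to the question. About 10 pg/ml generally gives activation with little leakage, whereas about 25 pg/ml roughly triples permeability and suits work on barrier failure. Do not rely on pericytes for protection.

The reason for this sensitivity is untested, and the ranges reflect one cell line on one device. Run the ladder afresh for another line, serum, individual cytokines or flow.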